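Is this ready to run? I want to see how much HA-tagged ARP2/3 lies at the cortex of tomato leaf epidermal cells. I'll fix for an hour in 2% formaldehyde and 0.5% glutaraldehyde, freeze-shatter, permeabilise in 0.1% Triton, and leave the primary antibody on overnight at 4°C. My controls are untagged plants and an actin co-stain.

Your target only clings to membranes and filaments, yet has to outlast a step designed to strip material away. Steps like that can overreach without troubling the controls. Ancient DNA researchers meet this pattern when enzymes used to remove sequencing by-products also destroy the damage marks that show their DNA is old, with no drop in yield.

For you, Triton might remove ARP2/3 while actin stays bright and untagged leaves stay dark. You would wrongly report little cortical complex.

I can only suspect this in tomato, but ARP2/3 can wash out of aldehyde-fixed pavement cells despite tolerating 1% Triton in microsomes. Crosslinking with MBS is the demonstrated answer, and saponin isn't a tested alternative. Add a 20-minute bath of fresh 400 µM MBS before the aldehydes, and put 200 µM in your fixative. Both should contain 0.05% Triton and no Tris, glycine or thiols. Keep the rest, and pilot it beside your original version at identical settings. If actin labels in both but the tag is stronger with MBS, adopt MBS.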